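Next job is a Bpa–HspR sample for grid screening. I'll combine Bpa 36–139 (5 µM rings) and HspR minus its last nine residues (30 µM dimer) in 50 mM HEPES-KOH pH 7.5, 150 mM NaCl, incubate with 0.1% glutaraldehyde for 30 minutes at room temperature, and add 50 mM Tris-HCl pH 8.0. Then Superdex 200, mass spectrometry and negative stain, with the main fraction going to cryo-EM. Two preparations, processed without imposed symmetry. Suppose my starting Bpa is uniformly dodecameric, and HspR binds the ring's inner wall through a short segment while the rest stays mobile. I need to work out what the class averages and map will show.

Let's draw the particle first. We have twelve subunits of roughly 11–12 kDa, making a rigid ring of about 140 kDa, and an HspR dimer of roughly 27 kDa held by a short segment. The ring will drive alignment, and only what keeps a fixed position relative to it will average sharply.

Could glutaraldehyde give us a different particle? At 0.1% for 30 minutes it can join rings or trap stray HspR. But at 5 µM our rings are roughly 70 nm apart on average, so existing contacts are favoured unless the rings tend to stack. Joined rings would have to dominate to change our main fraction, and Superdex 200 and negative stain should reveal them while the column removes most free HspR. Crosslinking may also pin the mobile part down, but probably in many positions, which would still blur.

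Now we draw twelve equivalent sites around the inner wall. Leaving symmetry off permits an asymmetric map, but a short segment gives little signal for choosing among twelve nearly identical rotations. Some misregistration is likely, and that will spread and weaken the HspR density. Mass spectrometry can confirm that HspR is in the fraction without implying that it is ordered or present on every ring.

So we should expect mainly single, twelve-membered rings in the class averages, with a faint blob or haze inside some top views and others looking empty. The map should define Bpa's helical bundles much better than the substrate, with at most a small, low-resolution patch against the inner wall, possibly smeared into an arc. Most of HspR will be invisible, and that would not mean the complex had failed to form. We can go ahead, using symmetry expansion and focused classification to try to locate the contact on Bpa, without expecting to trace HspR's sequence or see a whole dimer.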